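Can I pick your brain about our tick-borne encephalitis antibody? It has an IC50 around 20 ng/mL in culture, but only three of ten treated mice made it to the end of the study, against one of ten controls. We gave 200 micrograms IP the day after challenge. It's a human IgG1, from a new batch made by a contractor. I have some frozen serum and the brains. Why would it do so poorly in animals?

My first suspicion is too little active antibody before the virus reached the brain, especially if that IC50 came from an earlier batch. Three of ten versus one of ten is also too imprecise to distinguish partial protection from none. I'd check these in order:

1. The new batch may be less active. Compare it with the old one in the same neutralisation assay against your actual challenge stock, which also tests for a strain mismatch. Check concentration, aggregation by SEC and endotoxin, and replace it if it fails.

2. Exposure may have been poor. Measure human IgG in the serum, expecting tens of micrograms per mL in the first few days. Isolated low values suggest missed injections, uniformly low values suggest underdosing or rapid clearance, and a drop after a week suggests anti-human antibodies.

3. Treatment may have been too late, since little IgG enters the brain, though day 1 is usually early enough. Good serum neutralisation alongside high brain viral RNA would fit.

4. Escape is possible with a single antibody. If potency and exposure look fine, sequence the E gene from treated brains, controls and inoculum. A change would argue for adding a noncompeting antibody.

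5. One dose may only have delayed disease, since lasting control can need host immunity too. Check whether treated mice died later than controls.

Human IgG1 engages mouse Fc receptors well, so I wouldn't reformat it yet. Earlier dosing usually protects better, but timing effects and durability vary between models. Next time, compare verified antibody given the day before and the day after challenge, adding a higher dose arm and an early bleed. Follow survivors for two to three months to check for relapse.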